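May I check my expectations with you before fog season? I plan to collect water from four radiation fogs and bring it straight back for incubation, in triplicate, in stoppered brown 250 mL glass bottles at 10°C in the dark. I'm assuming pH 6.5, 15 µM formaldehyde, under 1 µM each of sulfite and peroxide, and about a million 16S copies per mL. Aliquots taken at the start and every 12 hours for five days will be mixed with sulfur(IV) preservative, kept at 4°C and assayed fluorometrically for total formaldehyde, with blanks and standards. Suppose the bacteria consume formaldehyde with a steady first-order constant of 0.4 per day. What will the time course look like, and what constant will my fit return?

The fitted constant reflects all formaldehyde losses, so the question is whether anything else competes with a biological rate that starts at 6 µM per day. Shifting the constant by 10% would take an additional loss of about 0.04 per day.

Physical loss falls far short of that. Dissolved formaldehyde exists almost entirely as its hydrate, methanediol, and at 10°C its water-to-air concentration ratio is roughly 100,000 or more. Even a headspace as large as the liquid volume would hold a negligible fraction, so opening the bottles for sampling removes almost nothing. The small, very soluble hydrate also has little affinity for glass.

Chemical loss is similarly limited. Sulfite could bind less than 1 µM as hydroxymethanesulfonate, which a total formaldehyde assay is designed to recover. Peroxide could oxidize less than 1 µM even if it reacted completely, and that reaction is very slow at these concentrations and pH. Darkness removes photochemical production and destruction.

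Continued consumption in stored aliquots could lower the readings, but excess sulfur(IV) ties up formaldehyde as the stable adduct, and refrigeration further slows metabolism. Any small proportional loss shared by all aliquots would change the intercept and leave the rate constant intact. A filter-sterilized bottle would be a simple confirmation that the decline is biological.

The time course should therefore follow C = 15 exp(−0.4t), with C in µM and t in days. That gives about 12.3 µM at 12 hours, then 10.1, 6.7, 4.5, 3.0 and 2.0 µM on days one through five, all comfortably measurable by fluorescence. The half-life is about 1.7 days, and roughly 86% is consumed by the end. A plot of the natural logarithm of blank-corrected concentration against time should be straight, and the fit should return about 0.4 per day, or 4.6 × 10⁻⁶ per second.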